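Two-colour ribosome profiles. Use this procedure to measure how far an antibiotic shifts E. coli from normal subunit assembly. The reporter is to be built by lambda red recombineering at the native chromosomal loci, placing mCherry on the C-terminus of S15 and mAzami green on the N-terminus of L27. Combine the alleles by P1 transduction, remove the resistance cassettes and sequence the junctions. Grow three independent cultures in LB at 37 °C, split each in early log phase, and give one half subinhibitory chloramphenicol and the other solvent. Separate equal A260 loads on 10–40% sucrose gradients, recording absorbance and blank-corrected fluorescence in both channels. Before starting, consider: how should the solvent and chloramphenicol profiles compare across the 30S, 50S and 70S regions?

The expected comparison assumes that the solvent culture assembles ribosomes normally. Sequenced junctions, fluorescence blanks and matched loads could all look fine while that assumption fails, because both halves of each culture carry the same tags and no untagged parent is included.

A fluorescent protein is often tolerated on a ribosomal protein if the tagged end faces solvent. The C-terminus of S15 is a reasonable site on those grounds and is unlikely to dominate. The N-terminus of L27 is different. It forms a slender tail that reaches into the peptidyl transferase centre, beside the acceptor ends of the tRNAs, and losing even its first few residues impairs activity. A folded domain of roughly 26 kDa cannot be accommodated there. The fusion will probably incorporate poorly, obstruct tRNA positioning or be cleaved. Since it replaces the only copy of the gene, there is no normal L27 to compensate, and L27 deficiency itself slows growth and disturbs 50S assembly. The defect could readily match or exceed that from subinhibitory chloramphenicol, which also acts at this centre.

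In a sound reporter, solvent would give a dominant 70S peak in both colours, with small red 30S and green 50S peaks. Chloramphenicol would reduce the 70S share and add slower-sedimenting precursors, with those lacking the late-binding L27 showing little green signal.

This strain, if it can be recovered, will probably grow slowly and already look abnormal in solvent, with reduced 70S, excess free 30S, incomplete large subunits around 40–50S and possibly green signal at the top of the gradient. Chloramphenicol may worsen that pattern, but the difference will not measure departure from normal assembly. The green tag should be moved to an exposed site, such as the C-terminus of L1 or L19, and growth and absorbance profiles should be shown to match the untagged parent before any drug is tested.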